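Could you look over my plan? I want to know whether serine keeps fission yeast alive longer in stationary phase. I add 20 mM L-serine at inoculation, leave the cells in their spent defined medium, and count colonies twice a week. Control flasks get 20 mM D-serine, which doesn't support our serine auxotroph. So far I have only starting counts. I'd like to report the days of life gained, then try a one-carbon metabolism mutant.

Restart with unsupplemented flasks alongside, because your control may itself prolong survival. In budding yeast, D-serine has no apparent effect at 5 mM but extends lifespan at 10–30 mM, though less than L-serine. Yet it cannot replace L-serine as a nutrient, and at 10 mM it leaves medium pH unchanged. Your auxotroph test therefore cannot establish inactivity. That pattern rests on one strain and medium, so find your own threshold.

Set up both isomers at 5, 10, 20 and 30 mM in replicate, with osmolarity-matched controls. At each dose, calculate three differences in mean lifespan, with confidence intervals. L minus untreated is the days gained that you want to report. D minus untreated tells you whether D is active. L minus D is the stereospecific advantage, which is all your current design measures.

Test the mutant first at a dose where only L works, if you find one, and then go higher, always against its own untreated flasks. A high dose can extend life despite a deletion that blocks the low-dose benefit.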